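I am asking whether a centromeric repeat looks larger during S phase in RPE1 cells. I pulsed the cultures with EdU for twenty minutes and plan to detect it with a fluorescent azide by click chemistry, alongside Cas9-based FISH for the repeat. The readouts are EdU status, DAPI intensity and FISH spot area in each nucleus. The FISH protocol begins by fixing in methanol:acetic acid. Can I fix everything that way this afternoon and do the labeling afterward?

Yes, go ahead. That fixative is a problem when you need to immunostain histones or other acid-sensitive proteins, which it can extract. EdU is covalently built into DNA, and your other two readouts also report DNA. Fix in fresh, cold 1:1 methanol:acetic acid for 20 minutes at −20°C, wash three times in PBS, and label as usual, including an unpulsed control. Only if you add a histone antibody would you need to stain before the acid. Reports on that approach vary between labs, so you would check it against methanol alone.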